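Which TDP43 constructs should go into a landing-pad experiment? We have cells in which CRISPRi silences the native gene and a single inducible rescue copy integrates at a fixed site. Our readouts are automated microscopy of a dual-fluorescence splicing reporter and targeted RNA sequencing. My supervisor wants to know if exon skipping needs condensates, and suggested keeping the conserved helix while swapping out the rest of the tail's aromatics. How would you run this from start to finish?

Split the aromatics by type, and replace as few as will stop condensation. For TDP43, that means turning the C-terminal disordered phenylalanines into serines and leaving the tryptophans, tyrosine and helix alone. Expect splicing to remain mostly intact. Your supervisor's version also loses the two tryptophans beside the helix, which help skipping but are dispensable for droplets. It would make condensates look essential.

1. Build the phenylalanine mutant. With a different protein, you would count each aromatic type outside known binding elements, replace the commonest with serine, and expand only if condensation continued.

2. Mutate the rarer aromatics in separate constructs. If a variant condenses but splices poorly, those residues probably have another role. Nobody knows how the tryptophans help, and the tyrosine's individual contribution is unsettled, so test it alone if it matters to you.

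3. Image condensation over matching nuclear concentrations. If the foci are too small to score, screen with a fluorescent protein in place of the RNA-binding domains.

4. Check purified full-length protein with and without RNA, at concentrations up to and beyond the physiological level of roughly 5 micromolar. A little RNA can bring back slight condensation.

5. For each imaged cell, divide skipping-dependent fluorescence by constitutive fluorescence, and plot the ratio against tagged TDP43 abundance. Run wild type, a disordered-domain deletion and an RNA-binding deletion so that you can judge partial defects.

6. Induce your stable lines to near-native levels and sequence endogenous targets. These can tolerate mutations that badly impair a CFTR exon 9 reporter, so the choice of readout can alter your conclusion.

A single variant that works without condensing argues against a requirement, whatever the broader mutants do. The supporting evidence is limited to exon skipping in one cultured line, so verify the pattern in yours. Even then, assemblies too small to see, modest efficiency effects and neuronal roles remain open.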